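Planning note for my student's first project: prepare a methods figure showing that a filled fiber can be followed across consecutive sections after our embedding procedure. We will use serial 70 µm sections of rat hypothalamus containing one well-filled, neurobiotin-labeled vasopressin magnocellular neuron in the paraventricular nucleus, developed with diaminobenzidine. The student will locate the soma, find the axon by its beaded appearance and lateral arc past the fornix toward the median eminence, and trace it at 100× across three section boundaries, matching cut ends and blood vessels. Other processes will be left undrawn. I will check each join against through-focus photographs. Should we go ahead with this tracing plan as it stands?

The figure has to show that one filled fiber can be followed across section boundaries after embedding. That requires a continuous label, recognizable cut ends and little chance of jumping to another fiber.

My first concern is identification. Beading is a useful sign of an axon where dendrites are smooth or spiny, but magnocellular dendrites can be varicose too, and the axon often leaves from a dendrite. Beading alone could mislead a beginner. However, the student is also using the long lateral arc past the fornix, which is characteristic of these axons, whereas the dendrites mostly stay in or near the nucleus. Even a dendrite followed correctly across three boundaries would demonstrate the continuity we care about. We aren't measuring axonal origin or branching, so leaving other processes undrawn costs nothing.

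A false join would matter more. With only one filled neuron there are few candidate ends, and blood vessels provide independent registration. Endogenous peroxidase can darken red cells, but these won't resemble a continuous fiber at 100×. Two processes from the same cell might reach a surface close together, though position, direction and my through-focus check should separate them.

Could the sections be too thick? Seventy micrometers is routine for neurobiotin and diaminobenzidine, and is within the working distance of a typical oil objective, especially after shrinkage. That shrinkage would distort depth measurements, but we are making none. Distal fading is also unlikely to matter in a well-filled cell followed through only four sections. If embedding damages the surfaces enough to prevent matching, the planned checks will reveal it, which is a fair test of the procedure.

I see no remaining risk that warrants changing the plan, so we should go ahead as it stands.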